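A bottle of oxygenated lake water can produce more methane after receiving BES, an inhibitor of methanogenic microbes, possibly because photosynthetic bacteria respond to it. An unchanged rate could therefore conceal inhibition offset by stimulation. Any reagent with opposing effects on one measurement can make an active process look absent.

**Worked case**

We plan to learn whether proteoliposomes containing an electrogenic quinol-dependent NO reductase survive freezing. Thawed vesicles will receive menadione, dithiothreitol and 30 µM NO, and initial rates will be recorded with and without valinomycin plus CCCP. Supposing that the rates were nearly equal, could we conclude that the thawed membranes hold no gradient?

Like the bottles, these vesicles report only a net effect. Removing an opposing gradient speeds turnover, but any inhibition of the enzyme pulls the other way, so usable vesicles could be condemned as leaky.

Valinomycin can directly inhibit this kind of reductase, enough to flatten a true uncoupled-to-coupled ratio of 1.4 to about 1. That size rests on one enzyme, so measure your own. In detergent, where gradients cannot form, compare each ionophore and the pair against solvent. Then assay frozen and unfrozen vesicles with a harmless protonophore alone, trying 10 µM CCCP first. Because abundant NO can selectively restrain uncoupled turnover, read every trace at one concentration near 5–10 µM.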